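When a histidine-tagged protein is soluble, biochemists expect a nickel column to catch it. Some carrying positively charged peptides slip past, perhaps because the tag is tucked away, perhaps through clumping. Overnight treatment with mild detergent improves capture.

Likewise, lipid-anchored proteins should collect in a detergent layer, but aggregated ones partly remain in water, probably with their lipid buried. In both cases, a molecule has the feature being sought and still fails the test.

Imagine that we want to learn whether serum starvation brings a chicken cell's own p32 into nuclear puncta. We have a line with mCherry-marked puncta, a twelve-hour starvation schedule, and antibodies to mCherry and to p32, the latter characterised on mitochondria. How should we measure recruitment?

Staining would also depend on one feature staying reachable as its owner changes company, and anything concealing it would read as absence. Here the epitope stands in for tag or lipid, so real recruitment could be dismissed. No comparable rescue treatment is established, however, and masking is only one possible cause.

Even staining of nucleoplasmic and clumped cytoplasmic p32 doesn't guarantee detection in puncta, and anti-mCherry verifies only access. Prepare parallel starved cells expressing GFP-p32, minus roughly the first 75 residues to keep it out of mitochondria. Use the same p32 antibody throughout, in far-red. In each channel, subtract background and divide punctum intensity by nearby nucleoplasm. If GFP is enriched and the antibody isn't, try another antibody and retest, or tag the endogenous gene.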